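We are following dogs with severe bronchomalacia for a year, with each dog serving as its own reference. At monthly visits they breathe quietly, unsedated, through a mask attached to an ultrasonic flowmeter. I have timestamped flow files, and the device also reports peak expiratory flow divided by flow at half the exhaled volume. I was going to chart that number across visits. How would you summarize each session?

Chart how long each dog spends exhaling slowly. Severe collapse can produce a quick emptying followed by a prolonged dribble of air. Both flows in your device's ratio come from the quick phase, so the ratio can look healthy however long the dribble lasts.

At every visit, verify the meter's zero and choose five to ten regular breaths. Let each expiratory time, Te, run until sustained inspiration begins. Disable any setting that rounds small flows to zero.

On a flow-time graph, find where flow descends through 25% of its expiratory peak. The time left in expiration, divided by Te, is the low-flow fraction. Next, graph the volume yet to leave, V(t), against time and compute 100 × ∫V(t)dt / (tidal volume × Te). Even flow scores 50%, and front-loaded emptying scores lower. Track the session medians of both, after excluding mask leaks and resting pauses.

These indices have only preliminary support for detecting severe disease, and their ability to track change is untested. Repeat some sessions a few days apart to learn how much they vary anyway.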